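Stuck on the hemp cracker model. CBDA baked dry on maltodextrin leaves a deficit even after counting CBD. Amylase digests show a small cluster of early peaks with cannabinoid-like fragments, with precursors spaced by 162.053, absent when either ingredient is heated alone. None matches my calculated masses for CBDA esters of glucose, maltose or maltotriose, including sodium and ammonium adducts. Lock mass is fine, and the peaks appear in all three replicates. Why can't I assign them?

You're probably calculating from the wrong parent. CBDA readily decarboxylates during baking, so these may be CBD glycosides, linked through a phenolic oxygen. They would keep the 162.053 hexose spacing but fall 43.990 below your calculated esters.

For CBD carrying one, two and three glucose units, the neutral masses are 476.277, 638.330 and 800.383. Add 1.007 for protonated ions, 18.034 for ammonium or 22.989 for sodium. In negative mode, subtract 1.007, or add 44.998 for formate.

If those miss, try a further loss of 18.011 from both the CBD and CBDA series, since dry heating produces anhydro sugars. Then extend both beyond three glucose units, because a bulky substituent can stop amylase cutting nearby. The quickest way to test everything is to subtract the adduct mass and successive 162.053 units from one precursor. Ending at 314.225 indicates CBD, 358.214 indicates CBDA, and 296.214 or 340.204 indicates the corresponding dehydrated series. Any other remainder gives you a core formula to work out, with an extra 15.995 suggesting oxidation.

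To confirm, bake CBD itself on maltodextrin and look for matching retention times and fragments. Glucoamylase should also collapse the cluster towards its smallest members, giving stronger spectra. Proving the linkage would take a standard or NMR, and without a standard, peak areas won't tell you how much of the deficit these explain.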